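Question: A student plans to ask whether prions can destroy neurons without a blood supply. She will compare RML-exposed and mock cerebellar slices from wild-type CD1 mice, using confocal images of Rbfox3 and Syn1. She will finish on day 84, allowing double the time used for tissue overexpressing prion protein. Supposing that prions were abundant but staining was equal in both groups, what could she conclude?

Model answer: Her negative would rest on a single observation, at a time extrapolated from an accelerated model. Such an observation cannot separate "never" from "not yet". For example, an impaired bacteria-bursting enzyme may leave a suspension cloudy for an hour and then clear it quickly, possibly because wall damage has to build up. A short assay calls it dead.

Here, unchanged staining is the equivalent of the cloudy suspension. She could conclude only that no loss was detectable by day 84. Inferring that degeneration requires a circulation would be wrong, since intact mice of this genotype also lose their neurons much later.

Abundant prions with preserved neurons is the expected result at that stage. Cultured CD1 cerebellum roughly follows the animal, reaching its prion plateau near day 77 and showing neuronal and synaptic loss from about day 140, although subtler loss could begin sooner. She should maintain the slices to day 168, prepare spare cultures, and compare them with age-matched mocks on days 140 and 168. Any later test of a protective treatment belongs in that same window.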